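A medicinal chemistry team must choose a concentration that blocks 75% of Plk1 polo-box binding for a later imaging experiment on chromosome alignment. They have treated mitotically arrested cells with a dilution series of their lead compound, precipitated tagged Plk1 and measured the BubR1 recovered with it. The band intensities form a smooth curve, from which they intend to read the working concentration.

A partner is recovered only if it is primed and finds an unblocked domain. Let R be its background-subtracted signal divided by precipitated bait. Approximately, R = k × p × (1 − b), where k is constant, p is the primed fraction and b is direct blockade. Therefore:

F = R(compound) / R(vehicle) = s × (1 − b),

where s is the share of priming that survives.

For Cdk1-primed BubR1, s can be around one half despite nocodazole and okadaic acid, probably because Plk1 helps sustain Cdk1. An apparent 75% block then means b = 0.5, and the chosen concentration is too low.

To bring s toward 1, measure phosphorylated PBIP1/CENP-U, which Plk1 primes itself. Shorten treatment if its shifted form declines in the input.

To expose indirect loss, repeat with a mutant bait verified to bind phosphopeptide yet resist the compound. There b = 0, so F(resistant) = s, giving:

b = 1 − F(wild type) / F(resistant).

Choose the concentration where that PBIP1 ratio is 0.25. This untested correction assumes equal s in both lines, which self-priming by resistant bait can violate. Findings vary among laboratories, so check both partners on both baits.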